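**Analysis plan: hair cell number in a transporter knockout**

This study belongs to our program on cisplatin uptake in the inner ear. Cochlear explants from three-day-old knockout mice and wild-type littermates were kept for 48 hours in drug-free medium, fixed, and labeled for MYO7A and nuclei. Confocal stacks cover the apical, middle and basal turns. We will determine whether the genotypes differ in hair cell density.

The primary outcome will be MYO7A-positive cells per 100 μm. That measure undercounts survivors after a day of high-dose cisplatin, when intact cells lose their staining, probably because they make too little protein. Such tissue needs scoring by phalloidin and nuclear shape. The present explants never received the drug, so standard marker counting applies.

An observer blinded to genotype will place two 200 μm segments in each turn at predefined distances along the cochlea. Segments torn during dissection will be excluded before the labels are decoded. The observer will move through each stack and count every MYO7A-positive cell body containing a nucleus once, recording inner and outer hair cells separately. Density will equal the count divided by segment length in micrometers, multiplied by 100.

Values will be averaged by turn within each mouse, and the mouse will be the unit of analysis. We will report the genotype difference for each turn with a 95% confidence interval, accounting for litter. A lower density in knockouts will be read as fewer hair cells.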